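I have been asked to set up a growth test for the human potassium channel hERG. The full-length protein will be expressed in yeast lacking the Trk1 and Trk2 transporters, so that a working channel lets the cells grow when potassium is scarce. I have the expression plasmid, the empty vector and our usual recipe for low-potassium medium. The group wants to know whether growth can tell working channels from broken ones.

The potassium level will decide this. At the customary 1 mM or less, even working hERG should fail to support growth, probably because yeast's very negative membrane potential keeps it mostly shut. It lowers the potassium requirement only modestly, so I must select just below the level where empty-vector cells start growing. I expect that to mean 5–10 mM KCl. Results differ between labs, so I will first grow channel and vector across 0–100 mM, then take the concentration that best separates their growth rates while the vector stays nearly flat.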